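Look hastily at a child's hearing test, see steep downward glides labelled "up", and you might decide that the child cannot hear pitch change. But listeners answer partly by how high a sound is overall, and those glides extend to high pitches. More trials would only reproduce the bias.

Now take a plant that seems, on merged land cover maps, to shun forest, grassland and farmland alike. Each cover score falls when the original maps disagree, so the plant may just grow in badly mapped country. In both cases, an extra ingredient in the measurement sets certain cases apart, however much data we gather.

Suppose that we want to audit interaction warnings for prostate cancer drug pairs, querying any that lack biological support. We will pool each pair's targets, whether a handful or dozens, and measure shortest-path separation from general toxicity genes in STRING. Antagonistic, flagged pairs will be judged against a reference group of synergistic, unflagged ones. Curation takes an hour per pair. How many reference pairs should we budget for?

Before calculating power, ask what we would be estimating so precisely. Separation is our version of the child's answer or the cover score. In place of pitch height or map disagreement, we may have the number and centrality of targets, though this is still conjecture. The pattern itself is established for such pairs: the synergistic, unflagged ones tend to be nearer to toxicity genes, just as they are to disease genes. A bigger reference group would make us more confident in querying warnings that may be perfectly sound.

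Since closeness doesn't indicate risk, change the measure before setting the budget. Run a random walk from each pair's targets, restarting with probability 0.5. Sort the non-target genes, cut at the elbow, and calculate disease and toxicity enrichment separately. In a pilot, flagged pairs should score higher on general toxicity and liver injury. Use the spread of those scores to size a rank-sum comparison, and leave cardiotoxicity and neurotoxicity out of the audit, because propagation can leave them reversed.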